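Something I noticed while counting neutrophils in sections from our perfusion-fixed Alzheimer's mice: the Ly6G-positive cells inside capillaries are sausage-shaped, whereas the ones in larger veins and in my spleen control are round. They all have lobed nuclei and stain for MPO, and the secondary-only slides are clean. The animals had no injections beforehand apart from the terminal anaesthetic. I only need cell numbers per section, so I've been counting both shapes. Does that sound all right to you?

Yes, count both. Neutrophils are wider than most brain capillaries, so they squeeze into a sausage shape to pass through, and fixation preserves that. In veins and spleen they have room to stay round. With Ly6G, MPO, lobed nuclei and clean secondary-only slides, you have good grounds for calling them all neutrophils.

Just take care to count each cell once. An elongated cell with separate nuclear lobes can look like two, while two lodged end to end can look like one, so go by the Ly6G outline and focus through the section when unsure. Keep section thickness and anatomical level consistent, and space the sections so the same cell can't appear twice.

Keep the perfusion consistent too, since you are counting the cells left after washout and a poor flush leaves more behind. Residual red cells are a handy way to spot an animal that didn't clear well.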